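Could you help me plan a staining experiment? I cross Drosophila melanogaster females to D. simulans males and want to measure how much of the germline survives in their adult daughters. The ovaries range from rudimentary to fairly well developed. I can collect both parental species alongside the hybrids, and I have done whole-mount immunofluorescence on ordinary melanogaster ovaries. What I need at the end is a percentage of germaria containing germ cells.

Most people would start with the DSHB rat monoclonal anti-Vasa and count dark germaria as empty. Here that could misclassify nearly every occupied one. The antibody sees melanogaster Vasa but not simulans Vasa, and these hybrids show only the simulans protein from the germarium through stage 3. Melanogaster Vasa appears later, so stained older chambers and whole-ovary Western bands are falsely reassuring, as are bright melanogaster controls.

1. Above all, obtain an antibody that recognizes Vasa from both species, and confirm that it stains germaria of each parent. A starting condition for a rabbit polyclonal is 1:500 after 30 minutes in 3.7% formaldehyde, although polyclonals differ.

2. Adjust the microscope on hybrid germaria. Simulans Vasa can be severalfold scarcer than melanogaster Vasa in hybrid ovaries, so allow for faint staining.

3. Stain some hybrids with both antibodies. Divide the number of germaria positive only with the cross-reactive antibody by the total positive with it. This estimates the monoclonal's miss rate in your cross. The delay is known only qualitatively, for young daughters of Hmr mutant mothers reared at 20°C, and its cause is unknown.

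4. Verify empty germaria without relying on Vasa. Traffic jam marks somatic cells. Alpha-spectrin shows round spectrosomes in stem cells and cystoblasts, and branched fusomes in cysts. Call a cell a stem cell only if it has both a spectrosome and a position in the niche, since differentiating cells can sit at the tip.

5. Report occupied germaria divided by all germaria scored. Name the antibody and explain how you chose ovaries, including whether you excluded rudimentary ones. Describe any negatives from the monoclonal alone as lacking detectable melanogaster Vasa, and repeat the staining before calling them germ cell loss.

Expect considerable real depletion as well. Even with the right antibody, most ovarioles may prove empty.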